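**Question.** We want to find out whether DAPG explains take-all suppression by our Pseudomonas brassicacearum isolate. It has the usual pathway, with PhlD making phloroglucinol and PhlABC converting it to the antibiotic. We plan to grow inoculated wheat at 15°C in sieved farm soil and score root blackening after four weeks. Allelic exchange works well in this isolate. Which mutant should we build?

**Best answer.** You will be inferring a mechanism from one knockout and an endpoint. Endpoints can be sustained by a second route, making the first look useless. For instance, mouse nerves lacking two ion channels still release a peptide under strong lidocaine stimulation, because another mechanism takes over.

Your second route could be uptake of phloroglucinol from wheat, soil or other microbes. A phlD mutant might then test clean in a flask, make DAPG on roots, and persuade you that DAPG is irrelevant. This probably happens in P. protegens, even in a regulatory mutant that makes none in culture. In your species it needs checking.

Since unchanged suppression without phlD would be inconclusive, build an in-frame phlA deletion too, and compare both with their parent in soil. Feed all three phloroglucinol, starting at 50 µg/mL in agar and confirming that this dose alone doesn't inhibit the fungus. Measure DAPG against unfed controls. If outside precursor sustains suppression, feeding should rescue the phlD mutant, while the phlA mutant should remain DAPG-free and protect less.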